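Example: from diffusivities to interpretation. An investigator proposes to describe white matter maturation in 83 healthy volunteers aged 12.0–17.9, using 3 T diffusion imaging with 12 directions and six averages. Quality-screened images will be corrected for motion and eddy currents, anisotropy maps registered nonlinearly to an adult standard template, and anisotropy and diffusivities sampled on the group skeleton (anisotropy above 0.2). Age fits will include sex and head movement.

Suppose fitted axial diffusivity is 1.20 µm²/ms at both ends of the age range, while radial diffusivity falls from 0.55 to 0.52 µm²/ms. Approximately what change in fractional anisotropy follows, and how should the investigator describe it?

Let's treat the tensor as cylindrically symmetric, so anisotropy is (A − R)/√(A² + 2R²), with A axial and R radial diffusivity. At twelve we get 0.65/1.430, or 0.455, and near eighteen we get 0.68/1.407, or 0.483.

If our conclusion proved wrong despite clean quality checks, where would we look? Younger brains might fit the adult template less well, adding partial-volume contamination. But brain size is nearly adult by twelve, and skeleton projection absorbs modest misalignment. Enough extra fluid to explain the radial difference would also raise axial diffusivity, which is unchanged, so this is unlikely to dominate.

The other step our controls cannot see is biological interpretation. Myelination can lower radial diffusivity, but so can denser axon packing or changes in crossing fibres, each plausibly by this much. That limits the mechanism we can name while leaving the measurement intact.

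We therefore expect anisotropy to rise by about 0.03, or 6%, from roughly 0.45 to 0.48. The investigator should describe a cross-sectional, age-related increase driven by lower radial diffusivity with stable axial diffusivity, consistent with continuing white matter maturation but not specific to myelination.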